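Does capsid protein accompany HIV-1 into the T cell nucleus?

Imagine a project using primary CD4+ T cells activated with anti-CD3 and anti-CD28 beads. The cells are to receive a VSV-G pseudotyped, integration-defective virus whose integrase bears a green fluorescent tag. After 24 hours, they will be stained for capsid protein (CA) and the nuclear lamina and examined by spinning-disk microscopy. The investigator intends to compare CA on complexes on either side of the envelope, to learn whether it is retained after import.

A quick experiment would show bright cytoplasmic particles and nearly blank nuclear ones, and would wrongly conclude that CA is shed on entry. The nuclear complexes still contain CA, but antibodies cannot get to it. A good cytoplasmic signal does not vouch for the nuclear stain, and polyclonal serum does not solve the problem.

What matters most is combining the capsid-binding drug PF74 with methanol. One or the other suffices in HeLa-derived TZM-bl cells, but activated T cells require both. The host protein CPSF6 is the suspected mask, and the added need for methanol is unexplained.

1. Allow 22 hours for nuclear entry, then expose the cells to 15 µM PF74 for 2 hours. Carry a DMSO control through every step.
2. Fix the cells on coated coverslips with 4% formaldehyde for 15 minutes.
3. Permeabilize for 10 or 20 minutes with 0.5% Triton X-100.
4. Transfer to ice-cold methanol for 10 minutes.
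5. Rinse, block, immunostain and acquire stacks.
6. Build three-dimensional spot masks from the green channel, and sort them by their position relative to the lamina.
7. Calculate relative CA signal as spot intensity divided by the mean intensity of glass-bound virions in the DMSO control, with background removed from both.
8. Compare integrase spots per nucleus with that control. If the number falls, the surviving spots may be unrepresentative.

Nuclear spots in these cells should now be brighter on average than whole virions, with extranuclear staining unaffected by the drug. Because capsids can cluster, such brightness shows neither how much CA each holds nor whether it is closed.

PF74 at this concentration can itself open capsids and dislodge them from nuclear speckles. Reserve drug-free cells for location, integrity and DNA exposure, and judge CA retention from cells that received both treatments.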